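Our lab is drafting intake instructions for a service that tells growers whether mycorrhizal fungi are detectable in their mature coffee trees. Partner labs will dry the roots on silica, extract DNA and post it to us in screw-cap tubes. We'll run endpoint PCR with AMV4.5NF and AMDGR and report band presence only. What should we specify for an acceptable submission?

An intake specification turns samples away unseen, so you never learn when it was wrong. If it describes the familiar good sample, it will consistently refuse good samples of an unfamiliar kind. Work on membrane protein complexes offers a warning. True partners often co-precipitate when one is captured but not when the other is, perhaps because the complex comes apart, and a both-ways rule strikes them off.

The customary line about A260/280 of 1.8 would be your both-ways rule. Coffee roots are full of phenolics, but absorbing ultraviolet light and inhibiting Taq are separate properties, and your short, multicopy target needs little DNA. You would return testable samples and leave growers without answers.

Specify the method instead: about 250 mg of fine roots, ground in liquid nitrogen and extracted with a bead-beating soil kit that has an inhibitor-removal filter. Those preps can amplify with ratios as poor as 1.1 at 260/280 and 0.3 at 260/230, whereas CTAB preps with somewhat better numbers can fail. The evidence covers only a few colonised samples, so trial each partner's first batch.

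Use the absorbance reading, though probably inflated, to dilute to a nominal 20 ng/µL, and run 2 µL in 25 µL for 35 cycles. Accept a distinct band near 300 bp with a blank no-template control. Request new material only after varying the template and checking for inhibition with a spike of amplifiable DNA.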